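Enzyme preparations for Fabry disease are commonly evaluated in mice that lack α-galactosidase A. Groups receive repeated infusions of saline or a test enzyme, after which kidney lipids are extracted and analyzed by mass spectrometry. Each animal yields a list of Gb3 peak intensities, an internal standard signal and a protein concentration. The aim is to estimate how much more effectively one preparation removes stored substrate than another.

Adding every Gb3 peak together is customary, but it understates differences because the peaks come from two pools. Enzyme depletes non-hydroxylated Gb3, whereas the mono- and di-hydroxylated species stay close to untreated levels.

Let r be the resistant share before treatment and f the surviving fraction of the responsive pool. The measured total, relative to saline, is then T = r + (1 − r)f.

Suppose r is one half. Values of f of 0.02 and 0.08 give totals of 0.51 and 0.54, so a fourfold difference nearly vanishes. To recover f, measure the responsive pool by itself.

Accordingly, acquire all three hydroxylation classes, fixing the species list from pooled saline and treated extracts. Scale each species to internal standard and protein, and add within classes for every animal. Now f is the treated non-hydroxylated sum divided by its saline counterpart. Compare enzymes by their geometric mean ratio for that sum, with a confidence interval.

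Present both hydroxylated classes and the total as percentages of saline too. This shows the remaining burden and checks the assumed resistance, which rests on limited evidence from male mice.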